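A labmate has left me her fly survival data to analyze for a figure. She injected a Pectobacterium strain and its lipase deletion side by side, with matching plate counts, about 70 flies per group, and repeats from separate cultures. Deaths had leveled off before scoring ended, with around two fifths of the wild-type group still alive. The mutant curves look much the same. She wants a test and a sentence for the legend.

Could the dose be hiding a mild defect? That is a risk when the parent kills every fly, because a weakened strain may still be more than the host can handle. Here, two fifths survived the parent, so the assay had plenty of room to show reduced killing, and a smaller inoculum is unlikely to add anything. I will run the ordinary log-rank test against concurrent wild type and report death times and final survival. If it agrees with the plots, the legend will read, "No attenuation was detected at this injected dose."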